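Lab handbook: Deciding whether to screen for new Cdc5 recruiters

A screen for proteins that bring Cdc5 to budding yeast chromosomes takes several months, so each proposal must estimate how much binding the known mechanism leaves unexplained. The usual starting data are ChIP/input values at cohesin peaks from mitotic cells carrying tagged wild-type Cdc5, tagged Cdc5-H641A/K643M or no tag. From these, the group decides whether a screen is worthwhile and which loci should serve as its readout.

A quick estimate would credit all the signal left in H641A/K643M to an unknown recruiter, and could launch a search for something that is not there. This allele changes only the phosphate-contacting pincer. It keeps about half to two-thirds of the signal at cohesin sites, even though nearly all of that binding needs the polo-box.

1. Build an allele that damages the peptide-binding cleft. This step matters most, because such alleles leave almost no recruitment. Our first choice is W517F/V518A/L530A, and W517F/H641A/K643M also works.

2. Express the tagged allele from the native promoter in a strain with repressible wild-type CDC5, since the triple cleft mutant cannot sustain growth.

3. Arrest in G1, repress for about 30 minutes, and release into a G2/M arrest with repression maintained. This lets you compare strains at one stage with little wild-type kinase present.

4. Assay several cohesin sites on the arms, because centromeres hold little Cdc5 relative to cohesin. Remove background by converting ChIP/input values to (mutant − untagged)/(wild type − untagged).

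5. Compare protein levels by immunoblot, because a scarce protein mimics a docking defect.

6. Test the partner, since cleft substitutions might disturb folding. Change candidate priming serines and threonines to alanine in groups, and confirm that the partner still binds chromosomes. In Scc1, changing serines 183, 194, 195, 219 and 220 together removes Cdc5, whereas changing the Cdk consensus sites does not.

7. Consider a screen only at loci where signal survives the cleft allele. Subtelomeres are candidates, because Cdc5 persists there in the triple cleft mutant.

The expected fractions are approximate and rest on one kinase and one partner, so run both allele types at your own loci before committing to the screen.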